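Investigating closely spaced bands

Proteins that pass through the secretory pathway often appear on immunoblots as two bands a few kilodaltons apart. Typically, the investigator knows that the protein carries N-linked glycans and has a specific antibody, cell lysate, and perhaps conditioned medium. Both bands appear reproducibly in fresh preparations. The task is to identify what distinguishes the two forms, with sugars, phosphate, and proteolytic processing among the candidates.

The essential test is phosphatase treatment of the deglycosylated protein. Trying phosphatase and PNGase F only in separate tubes is insufficient, because a doublet may persist in each and collapse when they are combined. Glycans may conceal the mobility difference, or glycans or folding may restrict access to the phosphate. A control phosphoprotein demonstrates enzyme activity without addressing either possibility. The evidence for this behavior is limited, and its frequency is unknown, so test each protein directly.

1. Prepare the sample with EDTA-free protease inhibitors, avoiding phosphate buffers and phosphatase inhibitors. Process medium in parallel for a secreted protein.
2. Heat for 10 minutes at 95 °C in 0.5% SDS and 40 mM DTT. Cool, then dilute twofold into buffer at pH 7.5 with a final 1% NP-40.
3. Divide into four tubes: mock, phosphatase only, PNGase F only, and both. All receive the same buffers and incubations.
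4. Add PNGase F where required and incubate for one hour at 37 °C.
5. Bring every tube to 1 mM MnCl2, add lambda phosphatase where required, and incubate for 30 minutes at 30 °C.
6. Blot adjacent lanes from a gel suited to the smaller, deglycosylated forms.

Judge each pair by its gap, chiefly comparing PNGase F alone with the double digest. Merging with PNGase F alone implicates N-glycans. Merging that requires phosphatase, with or without PNGase F, probably reflects phosphorylation. Survival after complete double digestion favors cleavage, O-glycosylation, or alternative initiation, without excluding resistant phosphate.

A true merger conserves roughly the combined signal and fails to occur with inactivated phosphatase. Loss of signal raises the possibility that one form was degraded. Confirm the assignment by mass spectrometry, site mutants, or a Phos-tag gel of deglycosylated material. Phosphorylation that causes no shift is invisible to these digests.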